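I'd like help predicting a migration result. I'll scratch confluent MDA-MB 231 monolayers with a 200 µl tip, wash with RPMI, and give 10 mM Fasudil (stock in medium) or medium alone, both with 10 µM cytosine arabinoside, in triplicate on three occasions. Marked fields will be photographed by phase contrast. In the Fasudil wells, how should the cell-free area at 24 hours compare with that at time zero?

The prediction turns on the concentration. Fasudil is normally used on cells at roughly 10 to 50 µM, where ROCK inhibition can slow wound closure. At 10 mM, about 3 mg/ml, the dose is 200 to 1,000 times higher.

Toxicity would need to affect a substantial share of the monolayer to change the reading, and here it is likely to affect most of it. Fasudil at this level will inhibit many other kinases and, as a permeant weak base, accumulate in acidic organelles. Rounding, death and detachment are expected well within 24 hours. Cytosine arabinoside is a minor concern by comparison, since 10 µM mainly stops division over this period and is present in both groups.

The cell-free area in the Fasudil wells should therefore be at least as large as at time zero, and probably larger, as the edges retreat and cells lift off. The scratch may become impossible to outline, while control wounds narrow substantially. This would show toxicity and say nothing specific about migration. The first step is to check whether 10 µM was intended, then test roughly 1 to 50 µM with a live/dead stain at 24 hours.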